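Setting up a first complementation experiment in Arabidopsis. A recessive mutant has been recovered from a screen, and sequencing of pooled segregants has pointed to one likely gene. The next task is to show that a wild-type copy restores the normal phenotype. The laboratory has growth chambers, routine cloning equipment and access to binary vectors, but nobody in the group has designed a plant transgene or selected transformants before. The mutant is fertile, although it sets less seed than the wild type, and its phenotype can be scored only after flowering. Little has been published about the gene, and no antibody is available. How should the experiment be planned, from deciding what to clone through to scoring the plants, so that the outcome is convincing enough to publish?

Transform the homozygous mutant with an untagged wild-type genomic fragment under its own promoter. This preserves normal regulation and splicing, and needs no antibody. Allow eight to ten months.

1. Take about 2 kb upstream of the start codon (more if the intergenic region is long), all exons and introns, and 0.5 to 1 kb downstream, avoiding intact neighboring genes. Amplify from the parental accession with a proofreading polymerase.

2. Clone into a binary vector with Basta, hygromycin or seed fluorescence selection, choosing a marker the mutant lacks. Sequence the plasmid and introduce it into Agrobacterium GV3101. Prepare an empty vector control alongside.

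3. Grow 30 to 40 mutants per construct to offset the poor seed set. Dip young inflorescences in bacteria at an OD600 of about 0.8 in 5% sucrose with 0.02 to 0.05% Silwet L-77. Cover overnight and repeat a week later. If seed is too scarce, dip heterozygotes and genotype their progeny.

4. Select at least 20 T1 plants, expecting 0.1 to 1% transformants. Basta is easy because seedlings can be sprayed on soil. Include untransformed seedlings to check that selection works.

5. Confirm the transgene and the mutant background, placing one primer outside the cloned fragment to genotype the native locus. After flowering, score against empty vector transformants and unsprayed wild type and mutant. Some lines will fail through poor expression.

6. Keep three or more independent lines segregating 3:1 for the marker in T2, and identify homozygous T3 families. Score about 20 plants per line blind, without selection and randomized among controls. Measure seed set too, since it could reflect a second mutation.

For publication, report the fraction of T1 plants rescued and the measurements for each line. Order T-DNA alleles now, because a second allele that fails to complement is strong independent evidence. If nothing rescues, check transgene expression by RT-PCR, try a longer fragment or UBQ10-driven cDNA, and revisit other variants in the interval.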